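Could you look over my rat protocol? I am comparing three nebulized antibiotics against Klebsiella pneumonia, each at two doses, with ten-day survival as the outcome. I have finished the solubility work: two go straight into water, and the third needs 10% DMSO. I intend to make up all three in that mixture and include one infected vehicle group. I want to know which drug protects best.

A vehicle group reveals what the solvent does alone, but not how it changes a drug's effect. Inhaled DMSO may wipe out most of a high dose's protection. That concern rests on sparse evidence from silver compounds in mice, so test it in your rats.

Keep both soluble antibiotics in water, and run concurrent infected shams for water and DMSO. Add bridging groups receiving those two in DMSO, prioritizing the upper dose. Subtract the matching sham's survival from each group's. If benefits differ between vehicles, rank drugs only within each vehicle.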